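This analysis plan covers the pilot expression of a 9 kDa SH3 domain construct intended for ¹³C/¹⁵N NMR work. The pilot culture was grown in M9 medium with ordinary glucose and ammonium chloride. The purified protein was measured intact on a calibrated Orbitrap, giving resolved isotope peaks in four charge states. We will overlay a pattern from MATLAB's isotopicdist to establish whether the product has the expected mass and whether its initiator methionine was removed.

The choice of simulator becomes a concern when isotopicdist's abundances are edited to nearly 100% ¹³C and ¹⁵N. Protein peaks may then be misplaced by more than 15 ppm, on limited evidence, and a direct centroid calculator is called for. This culture received ordinary carbon and nitrogen sources, so its protein has the natural abundances for which the function was designed. We will use isotopicdist with its standard abundances.

We will derive elemental formulas for the construct with and without the initiator methionine and simulate each. For each charge z, neutral masses M will be converted using m/z = (M + 1.007276z)/z. Simulated and observed patterns will be normalized to their tallest peaks and overlaid.

The two candidates differ by about 131 Da, so they will be easy to distinguish. We will compare positions and heights across the whole envelope, because the monoisotopic peak is weak at this size. We will report the form that agrees within the instrument's normal tolerance in all four charge states, or both forms if both appear.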